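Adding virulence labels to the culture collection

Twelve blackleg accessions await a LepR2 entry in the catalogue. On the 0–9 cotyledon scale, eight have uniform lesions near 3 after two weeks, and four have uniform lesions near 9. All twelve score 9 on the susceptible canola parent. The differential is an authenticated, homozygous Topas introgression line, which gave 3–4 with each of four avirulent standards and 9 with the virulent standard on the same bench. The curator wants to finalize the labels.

The usual practice is to label means above about 6 as virulent, which fails when the host background weakens the gene enough for some avirulent isolates to cause severe lesions. This batch was scored on a Topas line that held back every one of several avirulent standards. That weakness is absent, and the ordinary reading stands.

1. Enter the parent scores first. Full disease there shows that the small lesions on the differential are not due to poor inoculum or a generally restrictive host.
2. Use 6 as the dividing value for this batch, since it lies comfortably between the resistant and susceptible standards.
3. Label the eight low-scoring accessions avirulent on LepR2, because they are restricted only where the gene is present.
4. Label the remaining four virulent, because they damage the differential as severely as its parent.
5. Finalize the entries now, as unambiguous reactions on a calibrated line require no confirmation in another background. Include the line name and seed lot so that later users can trace each label.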